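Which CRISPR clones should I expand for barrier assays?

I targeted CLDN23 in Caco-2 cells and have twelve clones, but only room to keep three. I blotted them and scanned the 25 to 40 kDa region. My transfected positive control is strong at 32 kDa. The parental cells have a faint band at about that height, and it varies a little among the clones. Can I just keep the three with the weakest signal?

Best answer: Keep them all until you know which band is claudin-23. Lining up with a transfectant does not identify it, because native claudins can remain in complexes during SDS-PAGE. In human colonic cells, look for claudin-23 around 130 kDa, well outside your scan. You may be ranking clones on an unrelated protein.

If the membrane is whole, rescan all of it. Then run parental cells, a non-silencing control and two independent CLDN23 knockdowns alongside the clones, retaining everything from 15 to 250 kDa. Grow them to the same maturity, since a slow, poorly differentiated clone may express little claudin-23 without being edited.

Whichever band both knockdowns diminish is the one to score. Expand clones that lack it, have lost junctional staining and carry disruptive edits by sequencing. If your faint band survives effective depletion, it is probably background.

The high position is not well established across lines, so let your Caco-2 controls decide. Although 130/32 is about four, that alone would not prove a tetramer.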